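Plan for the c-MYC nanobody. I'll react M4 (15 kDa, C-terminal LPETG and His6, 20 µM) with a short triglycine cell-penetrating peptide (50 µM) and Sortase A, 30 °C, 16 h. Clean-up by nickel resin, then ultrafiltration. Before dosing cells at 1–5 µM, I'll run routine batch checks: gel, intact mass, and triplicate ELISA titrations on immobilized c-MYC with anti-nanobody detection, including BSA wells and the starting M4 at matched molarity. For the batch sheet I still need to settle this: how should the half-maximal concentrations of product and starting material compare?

I begin with where the peptide ends up. Sortase cuts between the threonine and glycine of LPETG, releases the His6 tail and attaches the triglycine peptide there. A nanobody's C-terminus lies at the opposite end of the domain from its binding loops, which is why tags and fusions there are usually well tolerated. To weaken binding appreciably, this short peptide would have to reach around to the binding surface or destabilize the fold. Neither is likely, and 16 hours at 30 °C is mild for a nanobody.

Then I consider charge. If the peptide is cationic, it could stick to plastic, blocker or acidic stretches of c-MYC and make binding look tighter. At physiological salt with detergent, I would expect that mainly as background at the top of the titration. The BSA wells should reveal stickiness large enough to distort the curve.

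I also ask whether the two samples are being compared fairly. The product loses His6, so it should be collected in the nickel flow-through, while unreacted M4 and His-tagged sortase stay behind. Anti-nanobody detection recognizes the domain that both samples share, so losing the tag should not matter. Hydrolysed M4 could accompany the product and bind normally, but the gel and intact mass should reveal a substantial amount, and ultrafiltration removes the free peptide.

I expect overlapping curves and essentially the same half-maximal concentration for product and starting M4, with low BSA signal. On the batch sheet I would enter an expected ratio of about 1, with a rough working range of 0.5 to 2, and investigate a reproducible shift beyond about threefold. That would show that conjugation preserved c-MYC binding, leaving delivery at 1–5 µM to be established in the cell experiments.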